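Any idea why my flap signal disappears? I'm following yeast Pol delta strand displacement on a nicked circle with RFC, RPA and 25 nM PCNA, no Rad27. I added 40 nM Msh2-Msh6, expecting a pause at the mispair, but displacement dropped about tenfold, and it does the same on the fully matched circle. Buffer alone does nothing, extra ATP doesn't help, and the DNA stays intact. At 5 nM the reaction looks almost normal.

Most likely Msh2-Msh6 is suppressing displacement through its interaction with PCNA. Msh6 binds PCNA through its N-terminal PIP motif, with no mispair needed, and a slight molar excess over PCNA trimer can nearly abolish displacement. Your 40 nM exceeds your 25 nM clamp, while 5 nM is well below it. Competition with Pol delta for PCNA is plausible but unproven.

1. Titrate PCNA to 50, 100 and 200 nM trimer, with and without Msh2-Msh6, on the matched circle. The flap should return as PCNA exceeds Msh2-Msh6. An Msh6 PIP mutant should inhibit much less, while a mispair-binding mutant should still inhibit.
2. If that fails, Msh2-Msh6 may be binding the duplex or flap and blocking synthesis. Try adding unlabeled duplex competitor or another 25 to 50 mM salt, with matching controls, since salt itself reduces displacement.

To look for the pause, preload PCNA and Pol delta, use the highest Msh2-Msh6 level that spares the matched circle, probably about 5 nM at your current PCNA, and take early time points.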